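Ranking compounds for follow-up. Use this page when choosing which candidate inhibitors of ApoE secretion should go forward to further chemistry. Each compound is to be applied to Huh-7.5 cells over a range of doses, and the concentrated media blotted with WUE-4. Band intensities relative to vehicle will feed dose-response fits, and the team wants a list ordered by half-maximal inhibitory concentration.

1. Incubate every concentrated medium, vehicle included, with neuraminidase for one hour at 37°C before SDS-PAGE. Sialic acid suppresses the WUE-4 signal of Huh-7.5 ApoE even after denaturation, so a compound that increases sialylation could look like an inhibitor. Dividing by vehicle would not correct that.
2. Run buffer-only partners beside the digests, and confirm that slow bands collapse into a faster one. This shows that the enzyme worked.
3. Fit the curves and rank the compounds using digested intensities, because any dose-dependent detection bias would otherwise pass into the potency estimates.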